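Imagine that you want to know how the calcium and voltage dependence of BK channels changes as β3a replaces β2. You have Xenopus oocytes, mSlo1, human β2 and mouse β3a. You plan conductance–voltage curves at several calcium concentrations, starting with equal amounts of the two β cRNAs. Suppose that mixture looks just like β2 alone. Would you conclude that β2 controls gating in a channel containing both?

Before you answer, ask how much β3a is in those channels. On its own, enough mouse β3a fills nearly every β site. Put human β2 in the same oocyte, and β2 does about six times better per unit of cRNA. Your supposed half-and-half population is around six-sevenths β2, so its resemblance to β2 says little about which subunit controls gating.

You need to change both the injections and the horizontal axis. Keep β2 and α equal by weight, and supply β3a at 4, 8, 12 and 24 times the β2 dose, using the same stocks and batch of oocytes. Then write the effective β2 fraction as p = sQ2/(sQ2 + Q3). The Qs are your β2 and β3a doses, and s is the edge β2 enjoys.

Where do you get s? Apply trypsin to inside-out patches and follow inactivation as it disappears. Measure each subunit's digestion time constant separately, then fit your assembly model to every mixture at once with a single s. Now plot half-activation voltage against p at each calcium concentration.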